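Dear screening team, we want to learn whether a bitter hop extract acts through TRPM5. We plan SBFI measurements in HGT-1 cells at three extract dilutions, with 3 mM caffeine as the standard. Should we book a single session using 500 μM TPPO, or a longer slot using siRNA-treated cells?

The shorter booking equates a drug's net effect with one protein's contribution. When a drug reaches a second process, that estimate can even change sign. Aminooxyacetate, meant to stop bacterial sulfide production, can increase it, probably by also inhibiting enzymes that use sulfide up. Your sodium reading is another such balance, so a gain elsewhere could make the extract seem independent of TRPM5.

Please take the longer slot. In these cells your TPPO dose alone roughly matches the caffeine standard, and combining them about doubles the response, although silencing TRPM5 removes most of caffeine's effect. Nicotine alters resting sodium, and 9-phenanthrol, should you pursue TRPM4, overlaps SBFI. Bring qPCR-verified knockdown, mock and non-targeting cells, and we'll give each vehicle, extract and caffeine in four independent runs.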